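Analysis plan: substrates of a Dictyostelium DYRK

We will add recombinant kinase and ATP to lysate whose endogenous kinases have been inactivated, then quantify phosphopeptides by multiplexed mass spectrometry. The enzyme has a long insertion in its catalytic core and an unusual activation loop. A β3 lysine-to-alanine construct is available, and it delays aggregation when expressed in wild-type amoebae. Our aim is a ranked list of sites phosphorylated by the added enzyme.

Each reporter intensity combines phosphate already present in the lysate with phosphate added during incubation. Hits are recognised by their ratio to a control channel, so any activity in that control compresses every true ratio. In a divergent DYRK, the lysine mutant may retain around half of normal activity. Genuine substrates would then show only about twofold enrichment, and less where background is high or phosphorylation approaches completion.

The aggregation delay does not qualify this construct as inactive. Strong dominant interference is compatible with substantial catalysis, and much less active variants may leave development untouched. We will therefore assign the control channel only after the following work.

**Candidates.** Alongside the lysine mutant, we will purify variants with the activation-loop tyrosine changed to phenylalanine, atypical loop residues replaced, or the catalytic aspartate replaced. Consensus-restoring changes will also be tested, since they need not preserve function.

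**Calibration.** Wild type will be used to choose a generic substrate and a linear incubation time. All variants will then run together at equal concentration beside a mock purification, with replication sufficient to distinguish full from half activity. Unsaturated signals will be plotted on one linear axis.

**Decision.** Relative activity will be 100 × (variant − mock) / (wild type − mock). A soluble, intact variant near background will become the control. If none qualifies, we will make more before using instrument time. Sites will be ranked by wild-type enrichment over the selected control.

**Interpretation.** We will tabulate activity, aggregation timing and expression for each variant. Expression will include protein where feasible, plus transgene and total RNA, because the endogenous transcript may fall. Any growth arrest will prompt a viability test.

**Limits.** Support for high residual activity is sparse and rests on generic substrate, so our lysine mutant may yet prove inactive. We will retest it and the selected control on a validated native target.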